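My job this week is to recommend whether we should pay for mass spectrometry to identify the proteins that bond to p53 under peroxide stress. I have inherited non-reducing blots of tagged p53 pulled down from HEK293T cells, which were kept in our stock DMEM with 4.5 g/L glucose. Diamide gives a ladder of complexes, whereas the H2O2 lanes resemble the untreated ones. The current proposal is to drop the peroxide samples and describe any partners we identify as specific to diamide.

Bands like these appear when disulfides form faster than the cell removes them. Removal depends on thioredoxin and glutathione, which draw on NADPH made largely from glucose. An empty lane could therefore reflect efficient reduction in our sugar-rich medium. After low-glucose culture, peroxide can yield about as much complexed p53 as diamide does. If I accept these blots, we could discard the samples we care about most and wrongly label shared partners as diamide-specific.

Before deciding, I need cells grown in DMEM with 1 g/L glucose, 10% fetal bovine serum and 2 mM glutamine, and dosed in low glucose too. Treating our existing cultures in PBS would be quicker, but it does not bring the complexes back. Since the required adaptation is unknown, I will compare overnight with several days.

I will run stock-medium dishes in parallel. Both media need untreated controls, or I might credit peroxide with partners caused by glucose limitation. Diamide at about 200 µM will be my benchmark. Its complexes peak near 15 minutes and are mostly gone by an hour, so I will collect the peroxide titration early.

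At harvest, I will give the cells five minutes at 37°C in PBS containing 100 mM N-ethylmaleimide and lyse them with 100 mM iodoacetamide. I will then immunoprecipitate p53, split each sample, and look for distinct heavy bands that disappear in the reduced half.

Should peroxide remain blank, I will check phospho-CHK2 and then try glucose oxidase, allowing for a weaker signal. Auranofin is another option, but its pattern differs from diamide's, so I cannot assume the partners are the same.

This pilot is necessary because the glucose effect rests on few blots and the NADPH explanation is untested. If the bands appear, I will recommend keeping the peroxide samples and preparing every proteomics condition in low glucose, with that concentration stated on the partner list.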